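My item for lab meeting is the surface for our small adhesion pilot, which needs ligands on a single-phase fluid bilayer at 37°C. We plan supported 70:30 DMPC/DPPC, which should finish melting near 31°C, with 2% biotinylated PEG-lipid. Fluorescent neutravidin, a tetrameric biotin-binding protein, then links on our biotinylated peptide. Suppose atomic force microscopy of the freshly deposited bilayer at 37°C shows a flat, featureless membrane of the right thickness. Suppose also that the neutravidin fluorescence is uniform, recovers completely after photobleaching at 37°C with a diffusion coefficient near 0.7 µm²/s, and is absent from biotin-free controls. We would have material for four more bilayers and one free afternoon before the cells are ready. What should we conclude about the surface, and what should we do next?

I seem to have two independent methods agreeing on a single fluid phase, so I should see where that agreement could break. A solid support can raise and broaden the melting transition, and six degrees is a modest margin. But gel patches stand taller than fluid lipid, and the AFM at 37°C shows none. The thickness argues against stacked bilayers or unruptured vesicles. Protein stuck in defects is hard to square with blank biotin-free controls and complete recovery.

Did both methods examine the same surface, though? The AFM saw freshly deposited lipid, while the fluorescence necessarily came after neutravidin. Neutravidin can bind more than one lipid anchor. At roughly 0.6 square nanometres per lipid, 2% biotin gives one anchor per 30 square nanometres, about the protein's own footprint. I could be adding a crowded layer that ties anchors together on a mixture not far above demixing. That might nucleate ordered domains or protein clusters. The PEG spacers should soften the effect, but I can't assume they remove it.

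Would fluorescence have shown this? Domains well below a few hundred nanometres would blur into a uniform field. Recovery could still be complete if they moved or exchanged material with a continuous fluid phase. A coefficient of 0.7 µm²/s is plausible for anchored protein with or without small obstacles. Yet adhesion receptors respond to ligand spacing over tens of nanometres, so hidden clustering would matter to the cells.

I am confident that the bare bilayer is uniform and the bound neutravidin mobile. The finished surface may well be single-phase too, but that remains untested, and further photobleaching would not settle it.

I'll tell the meeting that, and spend the afternoon imaging two bilayers by gentle AFM at 37°C, before and after adding neutravidin and peptide, keeping material for the other two. If they stay featureless apart from the protein coat, the pilot goes ahead. If domains appear, I'll hold off on this formulation and move to a much lower-melting lipid such as DOPC, with less biotin.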